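An electron microscopist would naturally assume that a faint diffraction line from motor-coated microtubules means few motors are attached. But the line arises from regular spacing, so motors that bind well and wobble give little signal. Spinning down the microtubules and seeing what comes with them tests binding more directly.

A microbiologist may likewise dismiss a phosphate transporter that cannot restore growth to yeast lacking their own. Yet a weak one can work without rescuing growth, probably because it falls short of the cell's total needs. Both assays carry a hidden second condition, and both undercount whatever fails it.

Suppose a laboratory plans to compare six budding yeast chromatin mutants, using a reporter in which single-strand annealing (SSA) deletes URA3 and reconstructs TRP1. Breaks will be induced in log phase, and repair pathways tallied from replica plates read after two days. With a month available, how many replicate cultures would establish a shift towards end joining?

This tally also has a second condition that could conceal positives. Annealing corresponds to binding or transport, and growth without tryptophan to orderly spacing or an adequate phosphate supply. Repaired colonies that fail to grow would inflate apparent end joining, and replication would only make the error more precise. Such colonies occur, unexplained, in fission yeast, which is reason to check here.

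Since failure on a replica does not establish failure of SSA, spend the first week on DNA. Sequence junctions from 10–20 double-negative colonies per strain, with parental and Trp+ controls, and credit SSA with the corresponding share of that class. Schedule qPCR time courses of cutting and product formation to detect delayed repair. Then choose the number of cultures from the corrected differences and their variation.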